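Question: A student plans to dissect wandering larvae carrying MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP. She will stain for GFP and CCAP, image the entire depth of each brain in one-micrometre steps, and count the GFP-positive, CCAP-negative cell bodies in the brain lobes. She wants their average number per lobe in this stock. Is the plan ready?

Model answer: Missing cells between optical sections is the obvious concern, but the steps are much smaller than a cell body.

The design also uses repression to exclude something, and a sensitive readout can reveal what repression leaves. Indeed, CCAP-Gal80 allows residual MIP-Gal4 activity in the CCAP neurons of abdominal neuromeres 1–4, where Burs-Gal80 or Pburs-Gal80 suppresses it. This would inflate a count that treated every green cell as a non-CCAP neuron.

Her count cannot be inflated that way. The abdominal cells lie outside the lobes, and any leaking CCAP cell within a lobe is excluded by its peptide stain. She should keep CCAP-Gal80 and carry out the count as planned.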